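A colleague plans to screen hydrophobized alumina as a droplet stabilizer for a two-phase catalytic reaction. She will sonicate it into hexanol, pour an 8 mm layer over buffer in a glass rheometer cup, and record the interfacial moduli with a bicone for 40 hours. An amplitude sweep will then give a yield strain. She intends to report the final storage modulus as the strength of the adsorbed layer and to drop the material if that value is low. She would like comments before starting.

The plan needs to establish whether the alumina stays suspended for those 40 hours. Hydrophobized silica in octanol over buffer settles, and with negatively charged particles the modulus goes on rising beyond two days, probably because the bicone responds to solid collecting above the interface. Alumina is dense too, and hexanol is another upper phase that absorbs water. A large final modulus would not by itself distinguish a deposit from an adsorbed layer.

Before using the rheometer, she should prepare three samples at the working concentration: one in dry hexanol, one in buffer-saturated hexanol, and one in dry hexanol over buffer. Each belongs in glass with 8 mm of oil. Plastic centrifuge tubes are a poor substitute because they can miss settling that occurs in other containers.

She should watch these for the entire 40 hours, noting haze and deposit and measuring the alumina left in the supernatant. Replicate vials for each time point will keep sampling from changing the depth. The first concentration loss or visible change gives the onset, and that time determines how much of a rheometer run can be interpreted.

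The rejection rule should also change. Whether alumina stabilizes droplets is best answered by mixing the actual reaction phases vigorously and following the emulsion for as long as the process requires. A low modulus at a flat, quiet interface is no reason to skip that test.

If all three standing samples remain dispersed, she should presaturate the liquids, keep her schedule, and interpret the modulus as she intended. If settling appears, she should try the most stable condition first, bring the amplitude sweep forward so that it ends before onset, and regard later values as ambiguous. She should then measure pendant drop tension against alumina-free hexanol, and describe the early modulus as layer strength only if this or another independent test shows adsorption.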